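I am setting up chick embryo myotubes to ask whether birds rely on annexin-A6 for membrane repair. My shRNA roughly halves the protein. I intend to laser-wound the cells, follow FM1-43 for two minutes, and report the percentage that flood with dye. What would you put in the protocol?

That percentage could understate the defect, because partial knockdown can leave about half the traces unclassifiable. Photograph and number your myotubes on gridded glass, wound them, and return after one hour. Compare missing wounded cells divided by all wounded cells between knockdown and scrambled cultures, whatever the dye showed. Annexin loss can prevent fusion, in which case deliver the shRNA about eight hours into differentiation. Findings vary between labs, so verify that unwounded neighbors stay put in both groups and that attached cells are alive.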